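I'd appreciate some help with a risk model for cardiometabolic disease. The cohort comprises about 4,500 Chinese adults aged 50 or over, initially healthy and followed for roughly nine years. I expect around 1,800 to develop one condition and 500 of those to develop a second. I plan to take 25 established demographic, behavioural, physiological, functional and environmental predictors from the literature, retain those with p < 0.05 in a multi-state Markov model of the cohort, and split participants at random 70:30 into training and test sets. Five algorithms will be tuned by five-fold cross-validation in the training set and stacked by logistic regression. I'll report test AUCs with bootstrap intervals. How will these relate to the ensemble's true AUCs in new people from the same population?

An AUC responds only to how often a person who develops the outcome is ranked above one who does not. Besides real prediction, that ranking could reflect chance associations carried over from screening, because the test participants help to decide which predictors survive.

The size of this leak can be judged by imagining that none of the 25 predictors carried information. Only one or two would pass per transition, and the test AUC would sit slightly above 0.5, by roughly 0.01 to 0.03. Serious inflation generally needs hundreds of candidates or few events. Here the predictors are established and events are plentiful, so the strong ones would be retained with or without the test participants. Only borderline predictors would change status, and these contribute little to the ranking. The likely optimism is roughly 0.01 or less, although screening within the training set would remove it at no cost.

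Stacking could hide real signal if the combiner were fitted to in-sample predictions and favoured an overfitted learner. Out-of-fold predictions avoid that, and either way the test set would fairly measure the resulting ensemble.

The test AUCs should therefore be close to the true AUCs in new people from the same population, with any optimism smaller than the sampling error. About 1,350 test participants will supply around 540 first and 150 second conditions, giving rough 95% intervals of ±0.03 and ±0.04 to 0.05 respectively. The bootstrap intervals should describe that uncertainty reasonably well.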